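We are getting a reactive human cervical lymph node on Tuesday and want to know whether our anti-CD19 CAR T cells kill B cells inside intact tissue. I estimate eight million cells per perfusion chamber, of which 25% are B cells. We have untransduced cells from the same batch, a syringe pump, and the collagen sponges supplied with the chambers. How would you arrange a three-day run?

The choice that matters most is to mount the node in 0.5% agarose. With those sponges, lymphocytes would drain into the medium and survival would be worse.

On Tuesday, analyze some tissue fresh. For each chamber, cover four 3 mm cubes with 300 µL of the agarose at 40 °C. Seat the solid gel between the adaptors, add 10 mL of medium, and cycle 3 mL in and out at 1 mL/min with five-second pauses.

On Wednesday, add CFSE-labeled CAR T cells to one chamber's medium and untransduced cells to another's. Your estimates give 8 million × 0.25 = 2 million cells for a 1:1 ratio, but substitute your actual counts. Do not unwrap the cubes, since CAR T cells reach them even though pore size suggests otherwise.

On Friday, dissociate two cubes for B cell markers and Annexin V/DAPI, and section two to verify entry. Expect only scattered labeled cells, alongside measurably fewer live B cells than in the control. This approach has had little independent testing, so treat your first node as a pilot.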